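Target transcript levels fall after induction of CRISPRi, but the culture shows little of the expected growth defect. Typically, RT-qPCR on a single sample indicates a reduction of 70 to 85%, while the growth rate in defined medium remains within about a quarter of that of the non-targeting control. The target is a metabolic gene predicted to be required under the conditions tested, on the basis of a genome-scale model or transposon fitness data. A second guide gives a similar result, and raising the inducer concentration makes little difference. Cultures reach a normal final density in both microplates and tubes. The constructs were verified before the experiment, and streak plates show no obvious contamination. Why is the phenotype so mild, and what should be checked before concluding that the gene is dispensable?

Most likely the enzyme is in excess, so 15 to 30% of normal expression supports nearly normal flux. Models and transposon data describe complete loss, and a normal final density says little about rate.

Next most likely is inherited enzyme that has not yet been diluted out. Keep induced cultures exponential for about ten generations by back-diluting. A deepening defect indicates carryover, whereas a stable, mild one suggests spare capacity and calls for paired guides or a degradation tag. Repeat the RT-qPCR with biological replicates, and measure enzyme activity if possible.

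An isoenzyme or a nutrient could also bypass the step, so check for paralogues, wash the inoculum and match the medium to that behind the prediction.

Call the gene dispensable only if a verified deletion, made on permissive medium, grows under your test conditions.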